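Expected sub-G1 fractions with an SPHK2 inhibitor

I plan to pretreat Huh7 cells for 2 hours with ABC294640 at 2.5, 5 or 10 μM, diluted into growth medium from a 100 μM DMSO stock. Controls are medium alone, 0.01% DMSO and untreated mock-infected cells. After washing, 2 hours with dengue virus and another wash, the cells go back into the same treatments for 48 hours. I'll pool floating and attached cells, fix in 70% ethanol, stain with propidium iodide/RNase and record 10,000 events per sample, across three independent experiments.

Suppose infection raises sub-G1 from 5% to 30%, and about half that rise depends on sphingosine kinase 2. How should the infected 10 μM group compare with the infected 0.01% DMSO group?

Making 10 μM from a 100 μM stock is a tenfold dilution, so that group will be in 10% DMSO, a thousand times the level in your vehicle control. The 2.5 and 5 μM groups will be in 2.5% and 5% DMSO.

That is easily enough to change the result. Vehicle is normally kept at around 0.1% to 0.5% or below, and 48 hours in 10% DMSO will damage membranes and kill much of a Huh7 culture, with or without virus. Because you pool floating and attached cells, those dying cells will be in your sample.

With a harmless vehicle and complete SPHK2 inhibition, you would expect sub-G1 to fall from 30% to about 17.5%, removing half of the 25-point rise. As planned, the 10 μM group will probably show a higher sub-G1 fraction than the infected control, with abundant debris and few intact cells. The exact percentage is unpredictable, because necrotic or disintegrated cells may not register as sub-G1, and it would tell you nothing about SPHK2.

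Check whether the stock is really 100 mM, which would give exactly 0.01% DMSO at 10 μM. If it is 100 μM, make a stronger one, such as 10 mM, and bring every dose and the vehicle control to 0.1% DMSO. Include uninfected cells with inhibitor to measure its own toxicity.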